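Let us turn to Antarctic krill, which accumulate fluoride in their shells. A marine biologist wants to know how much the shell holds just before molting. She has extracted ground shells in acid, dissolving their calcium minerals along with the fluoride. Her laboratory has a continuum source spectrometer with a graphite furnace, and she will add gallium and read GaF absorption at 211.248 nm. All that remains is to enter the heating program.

Most analysts would vaporize hot to break down the calcium salts, but extra heat activates interferences. Calcium that is harmless at 1300 °C can cost about a fifth of the recovery at 1600 °C, probably because its atoms capture fluorine as CaF. Phosphate's overlapping spectrum also strengthens, pushing readings upward. With excess gallium and modifiers, she should scan from 1000 to 1600 °C and settle just past the signal maximum, around 1300 °C. These magnitudes are only loosely established, so she should confirm recovery there with and without added calcium and phosphate.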